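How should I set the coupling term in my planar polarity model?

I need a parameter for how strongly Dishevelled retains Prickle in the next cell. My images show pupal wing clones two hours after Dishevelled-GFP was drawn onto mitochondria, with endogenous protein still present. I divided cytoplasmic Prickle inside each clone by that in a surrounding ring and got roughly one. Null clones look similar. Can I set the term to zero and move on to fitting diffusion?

Those images cannot justify zero, because strong coupling could give the same ratio. Capturing tagged Dishevelled can release Prickle despite the endogenous pool, but Prickle can regain membranes within an hour. Your ring may also contain affected cells, since release can propagate distally. Nulls can lack this response altogether, so their agreement does not settle it.

Get new input for the fit:

1. Fix directly after induction and then hourly, with heat-only, uninduced and effector-only controls.
2. Sample cytoplasmic Prickle in equal circles away from membranes, indexed by cell number from the proximal or distal border.
3. Average by wing and normalize to the distant baseline.
4. Fit the profile over both distance and time. Treat membrane binding and polarity as separate outputs, since Prickle can return without its asymmetry.

Avoid equating active Dishevelled with the untagged amount, as that pool may be compromised. Let it vary, and constrain it with staining and different gene doses. A cell-to-cell relay is a plausible but unproven mechanism, so check your fitted model against protease removal.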